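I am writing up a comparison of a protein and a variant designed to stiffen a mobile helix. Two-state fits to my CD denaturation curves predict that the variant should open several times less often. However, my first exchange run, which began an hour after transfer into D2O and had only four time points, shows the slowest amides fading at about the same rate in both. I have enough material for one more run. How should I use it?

Use it to measure a small core difference precisely and to observe the hour you missed. Nearly equal core rates are plausible here. CD responds to all helical structure, so stiffening a mobile helix can inflate the fitted global gain while the core opens almost as often as before.

First, align the exchange and titration conditions and check for self-association, since either could contribute to the gap.

Next, acquire 1D spectra from the earliest possible moment. Any larger slowing is most likely among fast amides near your modification.

Then take 2D spectra at matching times for both proteins, closely spaced from a quarter of the parent's core half-life through three half-lives, plus a few late ones. Seek rates within about 5%.

Finally, compute PF = k_intrinsic/k_observed. Provided exchange is EX2, report RT ln(PF_variant/PF_parent) for the most protected amides as the global gain, and label the CD value apparent.

Non-two-state unfolding is a likely explanation, but it is not well established. Check your existing spectra for narrower lines and more helical shifts in that segment.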